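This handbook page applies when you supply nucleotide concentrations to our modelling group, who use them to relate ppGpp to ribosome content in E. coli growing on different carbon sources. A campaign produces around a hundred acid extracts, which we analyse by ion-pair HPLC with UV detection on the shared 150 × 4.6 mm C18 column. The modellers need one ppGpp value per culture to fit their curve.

Clean the column with EDTA throughout the campaign, and prove that you can detect basal ppGpp before releasing any values.

1. Schedule cleaning every 20–25 injections to begin with. The ppGpp peak can split by 30–50, long before the column wears out, probably through divalent metal buildup. Missed area would bias the fitted curve.
2. Check the column's pH rating, rinse with 20 mL of 5% acetonitrile, and deliver 20–30 mL of 50 mM EDTA, pH 8.0. EDTA captures metals that solvent washes leave behind.
3. Chase it straight away with 30 mL of 5% acetonitrile before the organic wash, or it may precipitate. Reload the ion-pair reagent to regain stable retention.
4. Compare a ppGpp standard with its new-column area, width and symmetry every ten injections. Our interval is an estimate, and normal ATP peaks cannot confirm it.
5. Spike an extract at the lowest concentration the model needs, since even a clean column may miss it. If it is not measurable, use strong anion exchange for ppGpp, with about five OD600 units of cells.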